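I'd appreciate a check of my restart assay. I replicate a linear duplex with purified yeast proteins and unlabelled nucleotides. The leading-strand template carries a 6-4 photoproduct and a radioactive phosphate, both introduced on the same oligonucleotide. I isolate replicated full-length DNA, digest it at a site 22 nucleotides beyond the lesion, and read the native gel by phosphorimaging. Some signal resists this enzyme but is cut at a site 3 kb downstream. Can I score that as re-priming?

Scoring nearby resistance plus distant cleavage is standard, but it can miscount lagging-strand daughters, which may pass both tests. When nascent DNA carries the label, that calls for sites staggered to about 85 nucleotides and inspection of the new strands. Your label is in the damaged parental strand, however, so lagging-strand daughters are invisible. Go ahead with your existing sites. Confirm complete digestion on unreplicated template, check that the signal requires origin firing, and score it as re-priming. You will miss very short gaps, and widening the window would only lose more.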